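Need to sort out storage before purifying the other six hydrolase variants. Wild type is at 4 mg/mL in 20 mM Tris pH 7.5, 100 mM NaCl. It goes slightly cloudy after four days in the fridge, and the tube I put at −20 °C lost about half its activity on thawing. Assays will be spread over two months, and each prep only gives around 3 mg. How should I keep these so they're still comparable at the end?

Flash-freeze single-use aliquots with 10% glycerol on the day of purification and keep them at −80 °C. Slow freezing at −20 °C without cryoprotectant probably caused the activity loss, and the clouding suggests aggregation.

I'd use 20 mM HEPES pH 7.5, 150 to 200 mM NaCl and 10% glycerol, adding 0.5 mM TCEP if there are free cysteines and no structural disulfides. Adjust to 1 to 2 mg/mL, spin, and freeze 25 to 50 µL portions in PCR tubes in liquid nitrogen. That gives at least 30 per prep.

Test this on wild type first, comparing activity before and after an overnight freeze. About 90% recovery is good enough to proceed. If it falls short, try 20% glycerol or 0.25 M trehalose, and move the pH if it is within a unit of the pI. The fallback is 50% glycerol at −20 °C, which stays liquid.

For assays, thaw quickly, put on ice, spin, and remeasure the concentration. Keep glycerol equal across reactions and discard leftovers. Make fresh wild type alongside the variants and include it every assay day. Record each variant's specific activity fresh, after the first thaw and at the end, so storage damage isn't mistaken for a catalytic defect.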